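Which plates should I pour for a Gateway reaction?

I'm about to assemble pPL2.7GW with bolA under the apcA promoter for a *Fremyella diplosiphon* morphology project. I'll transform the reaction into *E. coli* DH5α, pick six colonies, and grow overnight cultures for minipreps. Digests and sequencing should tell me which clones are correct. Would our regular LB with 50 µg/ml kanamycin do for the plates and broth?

Yes, use 50 µg/ml for both. This plasmid does need special handling once it's inside *F. diplosiphon*, where SF33 and ΔrcaE cultures carrying it lyse at ordinary kanamycin doses. Your cells are DH5α, though, and cloning the same plasmid in that host works at the standard concentration.

Let the transformed cells recover for about an hour without antibiotic, spread them on your regular plates, and incubate overnight at 37 °C. Pick six well-separated colonies into selective LB, prepare the DNA the next day, and send clones with the expected digest pattern for sequencing across the promoter, insert and junctions. Save a glycerol stock of a correct one.

There's no reason to titrate the antibiotic or add extra passages for this job. The few micrograms per milliliter used for the cyanobacterial overexpressors would only risk letting untransformed *E. coli* grow, leaving you with more colonies to screen and some empty minipreps. Go ahead and pour your usual 50 µg/ml plates.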